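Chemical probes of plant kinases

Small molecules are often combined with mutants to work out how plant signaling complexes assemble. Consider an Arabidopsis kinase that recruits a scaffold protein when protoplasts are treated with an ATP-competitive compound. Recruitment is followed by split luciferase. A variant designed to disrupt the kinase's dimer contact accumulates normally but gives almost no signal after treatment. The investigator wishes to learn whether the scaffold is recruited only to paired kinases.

The first task is to establish that the variant still binds the compound. Interfaces and drug pockets can be conformationally coupled, and an unoccupied kinase would give the same negative result. For each purified protein, measure a fluorescent tracer's Kd, then the compound's displacement IC50 under conditions of negligible depletion. Compare affinities using Ki = IC50 / (1 + [tracer]/tracer Kd). Weaker binding calls for higher doses and leaves the loss ambiguous. Unchanged binding, together with demonstrated loss of dimers in protoplasts, supports a pairing requirement. Repeat this for every compound, because one mutation can affect inhibitors unequally.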